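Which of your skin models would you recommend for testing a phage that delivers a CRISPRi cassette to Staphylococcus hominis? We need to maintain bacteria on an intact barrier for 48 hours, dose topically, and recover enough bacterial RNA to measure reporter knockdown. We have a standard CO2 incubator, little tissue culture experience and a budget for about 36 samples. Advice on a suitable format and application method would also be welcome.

I don't supply models myself, but I'd recommend ready-made reconstructed human epidermis on inserts, such as MatTek EpiDerm or EpiSkin's SkinEthic RHE. It arrives with a stratum corneum and no competing flora, and needs little beyond medium changes. Choose inserts of about 0.5 to 0.6 cm², and request tissues and medium free of antibiotics and antifungals.

I'd spend 12 inserts on a pilot covering inoculum, vehicle, barrier integrity and RNA yield. Order the other 24 later for vehicle, nontargeting guide and targeting guide, with four replicates each in two independent runs.

Apply the phage in a sterile hydrogel without antimicrobial additives. A small liquid dose can dry quickly on skin, and the bacteria probably need to stay hydrated for hours after adsorption to make dCas9 and its guide. The benefit is uncertain for S. hominis in a humidified incubator, so compare gel with buffer in the pilot and note how long each stays wet. First check in tubes that the gel harms neither phage nor bacteria.

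These are reasonable starting conditions:

- Rest the tissues overnight at 37 °C and 5% CO2, feeding from below and changing medium daily.
- Apply 10^5 to 10^7 washed CFU in 10 µL, and allow 24 hours for colonization.
- Mix 10 µL of phage, at an MOI of 10 to 100 based on CFU at dosing, into about 40 µL of gel. Cover the colonized area using a positive-displacement pipette, without touching the surface, and use the same vehicle in all three groups. Keep it away from the rim, where it can bypass the barrier, using less gel if needed.
- Harvest 24 hours later. Plate the basal medium to check for breakthrough, and confirm the barrier by electrical resistance or dye exclusion in the pilot, including under gel.
- Cut out the membrane, bead beat it with any remaining gel in TRIzol with 0.1 mm beads, and treat the RNA with DNase. Normalize the reporter to S. hominis gyrB and a second validated reference, with no-RT controls.

Bacterial RNA yield is the main risk, so aim for about 10^7 CFU per insert at harvest and judge recovery by gyrB Ct, since most RNA will be human. Practice on broth cultures first. Also measure the fraction of cells receiving the cassette, because 30% delivery caps bulk knockdown at roughly 30%.

If yield is low, use larger inserts. Full-thickness models are worth their cost mainly for dermal responses, while pig ear skin is cheap for practicing dosing but brings its own staphylococci.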